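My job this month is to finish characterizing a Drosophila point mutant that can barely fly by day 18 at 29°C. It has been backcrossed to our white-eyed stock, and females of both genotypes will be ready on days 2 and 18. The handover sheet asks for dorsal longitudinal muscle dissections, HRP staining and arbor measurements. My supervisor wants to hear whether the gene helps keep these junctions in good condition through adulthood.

Before dissecting, I should decide what would count as a yes. Shrinkage is a poor criterion. HRP will light up a branch regardless of its synapses, and in a mutant like this I should expect steady or greater length even if the junction is declining.

So Synapsin and dPak go into the stain, with 48 hours in primaries at 4°C. Every stack will cover the same 30 µm depth at the anterior surface of fiber D. I will circle boutons on the HRP image alone, which keeps the depleted ones in my total. Then I will apply thresholds from day 2 controls and take 100 × positive boutons / all boutons for each protein.

My yes is a genotype-by-age interaction showing greater marker loss than in the white-eyed stock. I will also log length, tested both ways, raw counts, and boutons per 1,000 µm, remembering that elongation lowers that last figure.

Flight needs its own test on both days. Since the precedent is slim, I will process a few flies first to gauge the effect.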